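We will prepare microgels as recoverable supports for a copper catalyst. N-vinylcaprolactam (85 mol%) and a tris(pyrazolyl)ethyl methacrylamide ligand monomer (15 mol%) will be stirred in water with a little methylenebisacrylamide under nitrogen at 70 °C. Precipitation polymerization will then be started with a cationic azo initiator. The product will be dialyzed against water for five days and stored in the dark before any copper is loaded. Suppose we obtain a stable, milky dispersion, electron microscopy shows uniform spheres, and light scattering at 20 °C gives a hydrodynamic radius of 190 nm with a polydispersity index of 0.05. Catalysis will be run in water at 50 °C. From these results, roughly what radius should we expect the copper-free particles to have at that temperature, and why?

A poly(N-vinylcaprolactam) microgel normally collapses at a little above 30 °C, so a swollen radius of 190 nm might fall to around 100 nm at 50 °C. That assumes, though, that the particles resemble the feed and are swollen at 20 °C.

The monomers first sit in hot water. Vinylcaprolactam can hydrolyze to caprolactam and acetaldehyde under acidic conditions, but the cationic azo initiator avoids persulfate's acidification, so I don't expect major losses there. Nitrogen should take care of oxygen inhibition.

Once radicals form, the methacrylamide should be consumed preferentially, because vinylcaprolactam is an unconjugated monomer that adds reluctantly to a methacrylamide radical. The bisacrylamide should also go early. The first particles would therefore be rich in ligand and crosslinker. Vinylcaprolactam polymerizing later, with little crosslinker left, could graft onto them or form free chains that merely deposit while hot.

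On cooling, those free chains would dissolve. Dialysis removes monomer and short chains, while longer ones may stay in the bag, contributing little scattering. Either way, much of the vinylcaprolactam could end up outside the particles. The bulky ligand is already roughly 30% of the feed by mass, and its uncharged pyrazoles are fairly hydrophobic. Further enrichment should lower and flatten the transition, leaving little water to expel.

Nothing observed establishes swelling. Milkiness, uniform dried spheres and a polydispersity of 0.05 all fit a compact latex just as well as a soft gel. Dark storage should change little, and the cationic end groups should resist aggregation on warming in low-salt water.

I therefore expect a radius close to the starting value, roughly 180 nm at 50 °C, because the particles are probably ligand-rich and already largely collapsed at 20 °C. I would check this with one light-scattering temperature ramp from 10 to 60 °C before loading copper. I am moderately confident that shrinkage will be small, since the composition is inferred from reactivity and has not been measured.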